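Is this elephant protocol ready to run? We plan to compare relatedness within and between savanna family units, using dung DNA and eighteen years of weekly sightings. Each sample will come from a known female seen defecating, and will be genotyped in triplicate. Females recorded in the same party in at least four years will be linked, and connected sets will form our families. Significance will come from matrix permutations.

Best answer: Unreliable dung genotypes would be most people's concern, but triplicate typing of attributed samples addresses that.

What I'd question is that a link, once made, survives the rest of the record. With enough time, occasional meetings and gradual unions can connect groups that usually lived apart.

Sperm whale units can be lumped this way by the rule of identification within two hours in two years. I can only suspect it for your elephants, but families sharing a waterhole could easily qualify. If they're less related to each other than internally, you would underestimate within-family relatedness.

Add a yearly analysis before freezing the list, since a rule that only gathers links can fuse sets through many pairs, defeating a check for single bridges. Calculate daily half-weight indices and modularity for each well-observed year. Take 0.3 as a rough prompt to count the subsets' days together and apart. A cohesive family should show no recurring split. Label modules where association fluctuates, and run the kinship test pooled and split. Where distinct families become lasting companions, retain both identities and record when they merged.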